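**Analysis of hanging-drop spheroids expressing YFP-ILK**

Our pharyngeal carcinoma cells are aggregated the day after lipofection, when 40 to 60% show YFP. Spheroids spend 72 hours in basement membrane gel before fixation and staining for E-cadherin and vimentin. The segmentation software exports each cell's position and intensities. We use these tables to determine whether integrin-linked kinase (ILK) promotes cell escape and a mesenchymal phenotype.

The natural first move is to split the table by YFP and treat the negatives as controls. However, those cells live alongside expressers and may show most of the escape, making a stimulatory construct look inhibitory.

1. Include separate YFP-only spheroids in every lipofection, matched for size and percentage positive, to provide cells that have never encountered ILK transfectants.
2. Mark each cell as interior, edge or escaped, and find escaped/total for all cells, positives and negatives. Keeping all three shows who responds.
3. Subtract the corresponding YFP-only fraction from each, per lipofection. Lead with the all-cell difference, because it tells you whether escape rose. Dividing one positive-to-negative ratio by another cannot tell you that.
4. Contrast both stains in the same way, within each position class and under identical acquisition settings, because edge and interior cells can differ.
5. Verify any shift in negatives by mixing tracer-labeled, never-transfected cells into both spheroid types and scoring them. The evidence for neighbor effects is mainly observational, and lost or dim YFP could explain the shift.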